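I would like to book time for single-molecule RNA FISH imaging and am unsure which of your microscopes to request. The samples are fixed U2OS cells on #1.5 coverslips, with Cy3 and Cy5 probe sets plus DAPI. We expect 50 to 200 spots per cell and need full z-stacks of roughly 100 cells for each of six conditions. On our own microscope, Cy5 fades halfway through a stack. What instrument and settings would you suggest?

Request a motorized widefield system with a 60x or 100x oil objective of about 1.4 NA, LED illumination and an sCMOS camera. U2OS cells are flat, so widefield collects dim spots efficiently. Spinning disk is better if background is high, but avoid point scanning, which tends to bleach these samples.

I would start with these settings:

1. Use pixels of about 65 to 110 nm and z-steps of 0.25 to 0.3 µm over 6 to 8 µm.
2. Acquire the whole Cy5 stack first, then Cy3, then DAPI.
3. Try 200 to 500 ms for the probes and 10 to 50 ms for DAPI, at the lowest power giving clear spots.
4. Find cells using brief, dim DAPI exposures, and keep settings identical across conditions, including a no-probe control.

The fading may follow you to any microscope, because Cy5 is very sensitive to its mounting medium. Try fresh glucose oxidase and catalase buffer with glucose and about 2 mM Trolox, sealing each coverslip just before imaging. If they are already hard-mounted, lower the power and use 0.4 µm steps. For future probes, ATTO 647N is more photostable.

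Expect 10 to 20 fields per condition. Book a one-hour pilot to test bleaching and spot detection on a spare coverslip, then about four hours for the full set.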